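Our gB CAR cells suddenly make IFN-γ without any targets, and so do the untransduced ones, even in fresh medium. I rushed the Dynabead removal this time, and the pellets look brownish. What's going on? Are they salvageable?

This is almost certainly Dynabead carryover. The beads are brown, and any left behind keep stimulating through CD3 and CD28, which explains why the untransduced cells also make IFN-γ and why fresh medium doesn't help. The cells are probably salvageable. Put a drop under the microscope and look for uniform, dark 4.5 µm spheres, often buried in cell clumps.

To remove them, pipette thoroughly to break up the clumps, leave the tube on the magnet for two minutes, and transfer the suspension to a fresh tube while the original is still on the magnet. Repeat at least once, until there is no brown deposit and you see essentially no beads by microscopy. Treat the untransduced cells identically, and recount both, as bead-bound cells will be lost.

Wash and rest them at about 1 million/mL for 48 to 72 hours in low IL-2 (around 20 to 50 U/mL) or your usual IL-7 and IL-15. Then wash again and run a small overnight test without cytokines, comparing both populations alone, with gB-negative targets and with gB-positive targets. If background is back near its usual level and the CAR cells respond specifically, carry on.

If both populations stay high despite being bead-free, give them another day or two and check for a change in cytokine dose or serum lot, then test for contamination, including mycoplasma. If only the CAR cells stay high, there may be tonic signalling underneath, so compare with an earlier batch. I'd start again if viability stays below about 70% or the specific response is weak.

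Repeat any assays done with beads present, since subtracting background won't correct for the extra stimulation. For exhaustion, phenotyping or in vivo work, use a fresh batch, and if you have already frozen some of these, label the vials so they go over the magnet at thawing.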